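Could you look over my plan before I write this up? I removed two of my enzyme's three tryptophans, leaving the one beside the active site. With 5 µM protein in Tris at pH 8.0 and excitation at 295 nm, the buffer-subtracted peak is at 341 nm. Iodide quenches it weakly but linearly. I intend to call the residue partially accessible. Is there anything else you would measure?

Remove the third tryptophan too, and measure that variant at 5 µM with the same buffer and settings. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. It survives buffer subtraction, so your peak could conceal a buried tryptophan. Your iodide slope could also average two emitters while still looking linear.

If the variant is essentially dark, proceed with your analysis.

If it emits, follow its 295 nm absorbance across pH, with free tyrosine for comparison. A fitted pKa near 8 points to tyrosinate, although that evidence is indirect, so check purity, folding and any cofactor. Subtracting the variant will give only a rough correction.

Then put 7-azatryptophan at your site. Wash a grown tryptophan auxotroph, starve it for about 30 minutes, add the analogue and induce. Excite at 310 nm and read near 380 nm, checking that unlabelled enzyme is silent and labelled enzyme keeps its kinetics. An anisotropy correlation time near 1 ns would show mobility, which favours exposure but cannot establish it.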